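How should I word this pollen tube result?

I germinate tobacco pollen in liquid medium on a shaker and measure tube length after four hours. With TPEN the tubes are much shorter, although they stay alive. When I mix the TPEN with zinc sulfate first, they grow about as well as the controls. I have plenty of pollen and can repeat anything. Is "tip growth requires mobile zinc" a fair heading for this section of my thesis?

Not yet. So far you have shown that TPEN needs an empty binding site to shorten the tubes.

A shaken culture is well oxygenated, and under those conditions TPEN is also an effective copper remover. It picks up a little Cu(I) from cellular ligands, oxygen oxidizes that to Cu(II), and the much stronger Cu(II) complex keeps the transfer going. Your premix blocks this route, since zinc is slow to come off. Zinc also competes at equilibrium. Near neutral pH, the apparent Cu(I) affinity is:

log K′ ≈ 16.8 − log[1 + 10^(7.19 − pH) + 10^(15.6 − pZn)]

Here pZn is −log of free molar zinc. At pH 7, just 1 nM free zinc costs about six orders of magnitude. Tubes that needed copper would be "rescued by zinc" too.

Here is what I would do.

1. Get PSP-2, which is membrane-permeant and selective for Cu(I), and preload a portion with equimolar Cu(I). An impermeant reagent such as bathocuproine disulfonate answers a different question.
2. Find tolerated doses of both chelators and the loaded complex. Doses from animal cells may not transfer to pollen, and you should check uptake rather than assume it.
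3. Split one batch of pollen among vehicle, TPEN, PSP-2 and copper-loaded PSP-2. This is the step that matters most. Further doses and your zinc premix are optional extras.
4. Send washed material for inductively coupled plasma mass spectrometry to see which metals actually dropped.

Short tubes with PSP-2 and normal tubes with its copper complex would implicate copper. Zinc could still play a part, but TPEN would not establish it. Normal tubes with PSP-2, despite a measured fall in copper, would strengthen the zinc case. You would still need zinc imaging or altered transporter expression, because TPEN takes manganese and iron as well. Short tubes with the loaded chelators would suggest an action that has nothing to do with removing metal.

Until then, use the heading "Tip growth is sensitive to TPEN".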